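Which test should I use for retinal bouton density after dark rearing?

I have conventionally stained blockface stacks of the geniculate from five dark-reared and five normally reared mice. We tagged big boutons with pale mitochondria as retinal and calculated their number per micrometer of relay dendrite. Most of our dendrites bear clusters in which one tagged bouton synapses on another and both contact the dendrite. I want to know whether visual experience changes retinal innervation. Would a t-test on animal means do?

One tagged bouton synapsing on another is the detail to follow up first. You are describing a triad, and the recipient is probably an F2 bouton, an interneuron's dendritic terminal. These can be as big as retinal boutons, with equally pale mitochondria. A change in their number could therefore create or hide your rearing effect.

Reopen every bouton with pale or borderline mitochondria, dropping the size requirement. Look all around it, and move it to F2 if it both gives and receives synapses. Follow the others back. A parent dendrite bearing presynaptic sites means interneuron, an axon with pale mitochondria throughout supports retinal origin, and anything uncertain stays unresolved.

For each mouse, calculate putative retinal density twice, as supported boutons per micrometer and as supported plus unresolved boutons per micrometer. Then compare animal means for matching dendrite types and branch orders, and see whether the unresolved boutons could alter your conclusion.

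Reports on this mix-up are few and conflicting, so measure it yourself by blindly rating mitochondria in proven interneuron terminals from both groups.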